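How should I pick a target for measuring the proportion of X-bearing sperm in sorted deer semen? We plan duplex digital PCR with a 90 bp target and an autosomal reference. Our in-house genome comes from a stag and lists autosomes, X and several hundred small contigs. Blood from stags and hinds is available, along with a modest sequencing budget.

Your assay will count whichever chromosome really carries the target, and your only guide is an assembly that omits one of its donor's chromosomes by name. The omitted chromosome still gets sequenced, and long stretches can be attached to others.

I can't say that this affects your deer, but a supposed X target could be Y. You would then count the opposite class of sperm, reading a 90% X fraction as 10%.

Choose by measured depth. Sequence three hinds and three stags to about 15-fold, normalise to autosomal coverage, and compare local windows without dropping empty sites. Regard anything with hind depth below roughly 30% of stag depth as possible Y, to be confirmed by stag-only PCR, and remember that some Y scores higher. Take your target from a region with double depth in hinds and your reference from an autosomal one with equal depth. Before running semen, require target-to-reference ratios near 1 in hind blood and 0.5 in stag blood.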